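Does a mutant lack only what its designer meant it to lack? Replacing all the aromatic residues in the disordered segments of TDP43 stops the protein forming droplets and impairs RNA splicing. Droplets look essential, but two of those residues assist splicing separately. A narrower substitution prevents droplets and largely spares splicing.

Likewise, mutating a membrane protease's catalytic aspartates can stop it stabilizing a partner protein, apparently implicating cleavage. Those residues also help it hold and protect the uncut partner. Each design breaks a part with two uses.

**Exercise**

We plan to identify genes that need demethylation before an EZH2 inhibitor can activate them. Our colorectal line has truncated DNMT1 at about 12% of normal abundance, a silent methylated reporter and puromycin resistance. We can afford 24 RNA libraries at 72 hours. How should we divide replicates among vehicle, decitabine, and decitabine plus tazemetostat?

**Solution**

These three arms treat an altered protein as deficient in one activity alone, although shared parts often fail at several. As the aspartates both cut and bind, DNMT1 both methylates DNA and recruits histone-modifying repressors. The scarce, shortened form probably recruits poorly. Genes that answer to tazemetostat alone could show an extra rise in the combination arm, and be wrongly listed as needing demethylation, however many replicates we ran.

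In this hypomorph, a methylated gene may already be primed. EZH2, EED or class I HDAC inhibition alone can lift a reporter about tenfold or more without demethylation, far more than in parental or UHRF1-hypomorphic cells. Add an arm with 1 µM tazemetostat alone, and run all four in triplicate in both mutant and parent, making 24 libraries. Normalize to vehicle within each line, and save DNA for bisulfite sequencing.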